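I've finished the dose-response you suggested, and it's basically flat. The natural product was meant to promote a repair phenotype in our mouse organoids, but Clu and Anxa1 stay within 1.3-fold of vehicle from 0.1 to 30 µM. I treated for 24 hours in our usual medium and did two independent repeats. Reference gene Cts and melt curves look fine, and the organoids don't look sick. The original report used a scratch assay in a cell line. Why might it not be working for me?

My best bet is that the scratch result doesn't translate to this assay. Scratch closure measures migration and proliferation in wounded cells, and neither requires Clu or Anxa1 to rise. I'd consider these explanations, in order:

1. The compound may only enhance repair once it has begun. In mouse small intestinal organoids, YAP is active for roughly three days after splitting, so later dosing can miss a compound that only sustains it. Try it on day one, then add a submaximal PGE2 dose on day two, starting around 10 to 100 nM, and harvest on day three.
2. It may act through another route. Measure regrowth after splitting and EdU incorporation as well.
3. Your conditions may hide the effect. Fresh passage or Wnt-rich medium can raise these markers already, and saturating EGF can mask a growth effect. Compare early and established organoids, with age-matched vehicles, in standard and reduced EGF.
4. The timing may be wrong, so sample at 6, 24 and 72 hours, adding Ly6a and Ankrd1.
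5. The material may be degraded, precipitating or different from the original. Use fresh stock, inspect the top dose and check it by LC-MS.

The quickest test is one plate of established and day-one organoids given vehicle, 10 µM compound, low PGE2 or both, staggered as above, with 1 µM PGE2 as a positive control. If that control fails, fix the assay first. PGE2 works at either age, so it can't validate a negative from late dosing alone. If it works and the compound stays flat with day-one dosing too, repeat the published scratch assay. Activity there suggests a model-specific effect, while failure points to your batch or the original finding. Either way, I'd then move on.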